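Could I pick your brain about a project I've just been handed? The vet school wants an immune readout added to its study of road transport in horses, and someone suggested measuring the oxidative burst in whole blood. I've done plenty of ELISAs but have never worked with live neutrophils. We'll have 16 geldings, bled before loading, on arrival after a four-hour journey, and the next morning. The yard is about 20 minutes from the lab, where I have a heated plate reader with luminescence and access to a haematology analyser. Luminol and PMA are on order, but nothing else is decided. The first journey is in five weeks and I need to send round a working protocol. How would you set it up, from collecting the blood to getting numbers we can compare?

I'd run diluted whole blood in white 96-well plates and report light per neutrophil, because transport raises neutrophil counts and could otherwise mimic a stronger burst.

At each bleed, take lithium heparin for the assay and EDTA for a differential on the analyser's equine setting. Carry the tubes at room temperature and start at a fixed interval, as soon after collection as you can reliably manage. Live neutrophils can't be frozen for batching. Horse blood settles quickly, so invert gently just before pipetting.

Dilute blood 1:25 in HBSS with calcium and magnesium but no phenol red. Add 100 µl per well to 50 µl of 400 µM luminol, warm for ten minutes at 37°C, then add 50 µl of 4 µM PMA (1 µM final) by multichannel. Run triplicates with and without PMA, matching the DMSO, plus cell-free blanks. Read every two minutes for at least 90 minutes. Horse blood can take 50 to 60 minutes to peak with PMA, so a shorter run can make a slow response look weak. Eight horses fit comfortably per plate, so stagger the journeys and bleeds in two groups, at least two hours apart to free the reader.

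Subtract the unstimulated area under the curve, divide by neutrophils per well, and compare each horse with its own baseline. If possible, repeat the schedule on a day without travel to control for time of day.

Freeze single-use DMSO stocks of both reagents, then pilot on three horses, trying 0.1 to 3 µM PMA and two blood dilutions. Peak timing may differ under your conditions, so check that the curves turn downward and extend the run if they don't. Add opsonised zymosan if you want a phagocytic stimulus too.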